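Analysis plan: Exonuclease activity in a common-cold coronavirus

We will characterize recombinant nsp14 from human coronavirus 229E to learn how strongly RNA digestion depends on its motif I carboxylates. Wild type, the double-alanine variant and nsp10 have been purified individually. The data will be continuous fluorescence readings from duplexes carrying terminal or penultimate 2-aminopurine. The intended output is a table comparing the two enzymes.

We will treat the variant's activity as unknown. Its SARS-CoV-2 counterpart, D90A/E92A, has shown nsp10-dependent activity with 2-aminopurine, and a related mutant can retain some too, but other labs detect none by FRET or gels with ample enzyme. These unexplained differences may not carry over to 229E, so we will run a pilot and check the same preparation by gel.

The primary comparison will be each subunit alone, including the variant, against each nuclease–nsp10 mixture at matched concentrations. No rising trace will be discarded as contaminated before this comparison. Comparable activity from a single component will suggest foreign RNase. Activity arising only on mixing will support intrinsic catalysis, with wild-type carryover acknowledged as an alternative.

Substrate without enzyme will define zero. Conversion will equal (F − F_RNA)/(F_free − F_RNA), using equimolar intact RNA and free reporter. Recording will continue well beyond the wild-type plateau, because the penultimate reporter requires two excisions and its lag could resemble inactivity. We will compare lags and subsequent linear slopes per unit enzyme, since final readings can flatter slow enzymes.

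The table will list activity as detected or not detected, alongside conditions and detection limits.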